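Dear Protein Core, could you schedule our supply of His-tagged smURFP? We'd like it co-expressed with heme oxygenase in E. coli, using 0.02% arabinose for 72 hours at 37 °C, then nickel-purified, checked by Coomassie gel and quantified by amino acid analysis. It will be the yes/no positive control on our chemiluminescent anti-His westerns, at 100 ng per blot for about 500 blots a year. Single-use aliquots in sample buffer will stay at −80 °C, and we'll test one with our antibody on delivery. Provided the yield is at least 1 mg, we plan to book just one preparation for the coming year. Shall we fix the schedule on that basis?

At 100 ng per blot, 500 blots consume 50 µg a year. A 1 mg preparation is twenty times that, leaving ample room for repeats, dead volume and aliquoting losses.

Expression conditions for smURFP are designed around making a fluorescent protein. Heme oxygenase supplies biliverdin, and the fraction of protein that acquires it can vary with induction and culture time. That would matter for a brightness standard, or if concentration were inferred from chromophore absorbance. Here the antibody recognizes the His tag whether or not biliverdin is attached, and amino acid analysis measures protein independently of its color. Incomplete loading therefore costs nothing.

Could the chromophore interfere with detection? Heme can give peroxidase-like signals with chemiluminescent substrates, but biliverdin has lost the iron responsible. Its fluorescence also needs excitation light, which a chemiluminescent exposure does not use. I see no route to a misleading positive there.

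Three days at 37 °C is a long culture, so some proteolysis or tag loss is possible. However, nickel purification selects for molecules that retain the tag, the Coomassie gel will show substantial degradation, and the delivery test uses the actual antibody on an actual aliquot. Contaminating proteins could inflate the amino acid analysis somewhat, but 100 ng is ordinarily a comfortable load for an anti-His western, and a modest error would not change a yes/no reading. Poor expression is already covered by the minimum yield.

That leaves a year of storage. The usual worries about keeping purified proteins concern loss of folding or activity and repeated thawing. This one only has to remain an intact polypeptide, and single-use aliquots in sample buffer at −80 °C are well suited to that. A second preparation would replace material that should still be both plentiful and usable.

Yes, fix the schedule at one preparation for the coming year, on the stated condition of at least 1 mg.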